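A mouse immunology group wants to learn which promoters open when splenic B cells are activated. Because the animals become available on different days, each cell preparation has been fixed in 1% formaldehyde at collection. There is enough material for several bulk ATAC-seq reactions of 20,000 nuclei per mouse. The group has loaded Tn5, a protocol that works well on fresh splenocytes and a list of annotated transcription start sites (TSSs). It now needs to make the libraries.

ATAC-seq reads arise where Tn5 inserts adapters into exposed DNA. Insertions at open promoters pile up around TSSs, while scattered insertions form a background. Promoter signal is therefore a contrast:

TSS enrichment = peak aggregate coverage near TSSs ÷ coverage 2 kb away.

Where Tn5 inserts depends on both the chromatin and the temperature. In native nuclei, heating from 37 °C to 55 °C reduces this contrast. In fixed nuclei, the same change increases it about 1.5-fold. Crosslinks might protect chromatin from heat, although that explanation is untested. It follows that copying the fresh-cell temperature is likely to cost promoter signal, so start from 55 °C.

1. Suspend 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA.
2. Add 10 µL 2× Nextera or Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
3. Hold at 55 °C for 30 minutes in a thermocycler without shaking.
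4. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K.
5. Reverse crosslinks for 15 hours at 65 °C and 1,000 rpm, then purify.

Reads are shared among everything Tn5 cuts. The hotter reaction gives enhancers slightly less coverage, CTCF sites possibly more, and mitochondrial DNA a larger share. If that share is m, then T total reads yield T × (1 − m) nuclear reads. Obtaining N nuclear reads thus takes at least N ÷ (1 − m), or double when half are mitochondrial.

Support for this choice is limited to human lymphoblastoid cells, so first split a mouse preparation between both temperatures. Compare TSS enrichment, mitochondrial fraction, target promoter coverage and the fraction of nuclear reads in pooled peaks. That last measure can stay flat while promoters improve. Then use one temperature for every mouse, because temperature also shifts apparent motif accessibility.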